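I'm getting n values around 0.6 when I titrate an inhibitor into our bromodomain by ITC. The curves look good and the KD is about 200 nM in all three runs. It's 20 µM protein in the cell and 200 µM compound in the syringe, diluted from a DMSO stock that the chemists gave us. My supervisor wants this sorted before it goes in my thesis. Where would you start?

I'd start with the protein concentration. Most likely only about 12 µM of your 20 µM can bind, because the concentration is overestimated or some protein is inactive. The other candidate is a compound stock about 1.7 times stronger than labelled. Degraded or precipitated compound would push n up.

Spin the protein and take a full UV spectrum against matched buffer, using the extinction coefficient for your exact construct, including any tag. An A260/A280 well above 0.6 suggests nucleic acid, and absorbance at 320 nm suggests aggregates. Both inflate A280.

Then titrate the same batch with a trusted ligand, freshly weighed, such as (+)-JQ1 for a BET bromodomain, keeping DMSO matched in cell and syringe. If that also gives 0.6, repeat gel filtration and use the fresh monomer peak, or try a new prep. If it gives about 1, ask the chemists to check your stock by quantitative NMR, or remake it from solid. If both check out, use SEC-MALS with and without inhibitor to see whether one compound bridges two bromodomains.

Your existing runs are probably usable. KD and ΔH depend mainly on the syringe concentration, so if the protein is responsible, they stand, and you can report n with that explanation. If the stock is wrong, refit with the corrected concentration.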